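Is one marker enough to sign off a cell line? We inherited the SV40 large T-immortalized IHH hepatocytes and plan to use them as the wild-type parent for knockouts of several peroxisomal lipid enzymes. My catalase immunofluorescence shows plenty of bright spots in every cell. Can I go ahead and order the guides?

Stain for peroxisomal thiolase first, with HepG2 alongside. Catalase reports only PTS1 import, whereas thiolase needs the PTS2 receptor PEX7, which IHH lacks. Expect diffuse thiolase, meaning your "wild type" is already poor at phytanic acid α-oxidation and making plasmalogens, even with normal β-oxidation. This is documented for a single stock, but assume it until yours passes. Make α-oxidation or PTS2 knockouts in HepG2 or control fibroblasts. For ether lipids, choose the fibroblasts, and compare any HepG2 stock with them before use, since its plasmalogens may be very low.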